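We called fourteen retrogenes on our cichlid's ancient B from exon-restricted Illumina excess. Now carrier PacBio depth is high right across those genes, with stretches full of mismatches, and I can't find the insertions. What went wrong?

Most likely these are ordinary duplicates that still have their introns. On an ancient B, introns can diverge until short reads map only to the conserved exons, mimicking retrogenes. Long reads align right through, giving your continuous depth and mismatches.

Check whether the mismatches are mainly intronic and shared among carrier reads but absent from noncarriers. Then search the raw Illumina reads for spliced exon junctions. Separately realign the PacBio reads, including clipped and unmapped ones, with a splice-aware aligner such as GMAP, because standard alignment can miss true retrocopies. Diverged introns without carrier-specific junctions would confirm ordinary duplicates. Check all fourteen, since some could still be retrocopies.

There may be no insertion boundaries nearby because the duplicated blocks extend beyond the genes. Assemble the carrier reads (hifiasm for HiFi), identify B contigs by carrier-specific k-mers, and annotate with miniprot. Then remap the Illumina reads to the reference plus those contigs to correct your copy numbers.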